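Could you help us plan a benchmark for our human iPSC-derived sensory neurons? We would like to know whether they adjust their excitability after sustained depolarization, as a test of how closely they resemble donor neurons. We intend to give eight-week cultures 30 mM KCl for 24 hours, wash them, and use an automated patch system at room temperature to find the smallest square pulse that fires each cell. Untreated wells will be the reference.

Add ramps and stronger pulses, because even donor neurons could fail your proposed benchmark. After this exposure, small to medium human dorsal root ganglion neurons require more ramp current and spike less at four times step rheobase, generally with no clear change in step rheobase itself. Whether your cells follow suit needs testing within one differentiation.

Program 1 s ramps and 1 s steps from −60 mV for every well. Donor cells call for 100 pA increments to 10 nA, but yours may need finer increments, so set the range on untreated cells and then fix it. Have the system count spikes at one, two, three and four times each cell's own step threshold.

Check the automatic quality filter especially carefully. It must keep cells that fire to steps but never to ramps. Report their share, and compare ramp thresholds first with those cells assigned your top current and then with responders only, since that top value affects the apparent shift.

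Should step rheobase separate the groups in this first run, adopt it for routine detection. If it does not, build the benchmark on ramps and strong steps.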